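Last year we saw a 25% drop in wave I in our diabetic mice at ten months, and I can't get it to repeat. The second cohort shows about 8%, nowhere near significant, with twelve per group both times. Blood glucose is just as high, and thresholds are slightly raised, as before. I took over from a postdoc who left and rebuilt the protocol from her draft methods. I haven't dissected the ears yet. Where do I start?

Start by comparing her raw ABR files with yours, and hold off dissecting, because you may want to record from these mice again. My first suspect is a difference between the draft methods and what she actually ran, particularly the level at which wave I was measured.

Pull the settings from her file headers and check level, click versus tone, frequency, repetition rate, filters and calibration. Faster rates can expose a deficit that slow rates miss, and very loud stimuli can hide one by recruiting more of the cochlea. With raised thresholds, fixed SPL will also tend to give a larger group difference than matched level above threshold. Then have one person re-pick both cohorts blind, using the same P1 to N1 rule across all levels. If the results converge, it was the analysis.

Next, ask her about warming, anesthesia and electrode placement. Diabetic mice can cool faster under anesthesia, so different warming could change the gap. Longer latencies in her diabetics would be a hint, although diabetes can cause those too. Compare absolute amplitudes as well: if your controls have shifted, suspect the setup or background hearing loss, whereas if only the diabetics have, check diabetes duration and body weight, which can differ despite matching glucose. If you find a protocol difference, record about six mice per group both ways in one session, at 37 °C.

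It's also quite possible that nothing went wrong. With twelve per group and typical scatter of 20%, each estimate carries a 95% margin of about 17 percentage points, so both could reflect a true drop near 15%. Test the cohort by diabetes interaction before calling this a failed replication, and report both cohorts.

Once recordings are done, add DPOAEs to check outer hair cells and collect the ears promptly so the ages still match. Count paired CtBP2 and GluA2 puncta blind, including her tissue if any survives. That will tell you whether there is synapse loss, and if counts are normal but latencies are long, look at nerve myelin next.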